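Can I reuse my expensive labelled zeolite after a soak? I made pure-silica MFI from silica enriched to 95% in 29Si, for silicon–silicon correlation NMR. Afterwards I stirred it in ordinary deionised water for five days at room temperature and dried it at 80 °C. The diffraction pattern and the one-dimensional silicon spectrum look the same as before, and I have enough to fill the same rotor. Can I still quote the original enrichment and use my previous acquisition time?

Yes, you can keep both the enrichment figure and the acquisition time.

A soak like this is a problem when the label is 17O or 18O. Liquid water exchanges oxygen with pure-silica frameworks, even hydrophobic ones without detectable silanols. A week of stirring can replace roughly 10–50% of the framework oxygen while diffraction and silicon spectra barely change. Someone with an oxygen label would have to remeasure it and probably collect more scans.

Your label is 29Si. When a Si–O–Si bond breaks and re-forms, water can supply a different oxygen atom, but deionised water offers no meaningful supply of silicon to dilute yours. Even if a trace of the solid dissolved, the remainder would still be 95% enriched.

What matters for your experiment is whether the silicon environments survived, and diffraction and a one-dimensional 29Si spectrum are the right checks for that. Both look unchanged. Pack the same mass, do your usual pulse and recycle-delay setup, and run the correlation experiment as planned.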